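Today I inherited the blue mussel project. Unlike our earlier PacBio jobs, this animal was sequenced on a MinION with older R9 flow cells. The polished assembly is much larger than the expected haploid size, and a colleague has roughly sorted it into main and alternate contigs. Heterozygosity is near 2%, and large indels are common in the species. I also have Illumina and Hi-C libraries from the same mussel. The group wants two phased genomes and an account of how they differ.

Nanopore contigs will meet the same hazard in FALCON-Phase as PacBio ones. Default placement keeps only the aligned span of each haplotig, so a haplotype-specific end disappears during mincing. Chaining cannot recover anything past the last match. I could lose tens of megabases and make the haplotypes look too similar.

1. I will get a Merqury baseline from the Illumina reads. Missing k-mers at half the homozygous depth represent missing heterozygous sequence. If there are many, I can assemble the reads containing them with SPAdes and add contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.

2. I will run purge_dups with cutoffs from my depth histogram, using short reads if they separate the peaks better. Then I will purge the haplotigs again, rename them after their primaries, and record length and completeness.

3. The essential change is in the script that turns alignment coordinates into placements. Each placed haplotig must have its start reported as zero and its end as its full length. The alignment still determines its location on the primary.

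4. After placement and mincing, I will compare total minced length with the combined input, counting unplaced haplotigs separately. Then I will map Hi-C reads and phase.

5. I will emit pseudohaplotypes for scaffolding and annotation, and unzip-style output for aligning haplotigs to the phased primaries to call differences. Pseudohaplotypes borrow primary sequence wherever a haplotig is lacking, which makes those regions look homozygous.

6. I will repeat Merqury on both phases together, expecting the missing heterozygous peak to barely grow, and check duplicated k-mers and BUSCO genes within each phase. Any gene absence needs support from depth and breakpoint-spanning reads.

Evidence for this edit is limited, and retaining an end does not prove it is correctly placed or phased. If a default run of my version loses little, I can skip the edit.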